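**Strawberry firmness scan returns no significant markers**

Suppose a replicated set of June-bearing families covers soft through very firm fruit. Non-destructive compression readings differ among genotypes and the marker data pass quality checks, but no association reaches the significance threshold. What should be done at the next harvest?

Compression is the only phenotype here. In such material, trained assessors' scores uncover associations that a compression tester misses, even when the methods correlate. Whether that applies to your population and tester needs checking.

Take readings, then have trained assessors score the same berries for skin and flesh on separate nine-point scales. Compare broad-sense heritability and the correlation of genomic predictions with held-out means. If both methods do poorly, examine replication and firmness range. Otherwise, rescan with the scores as primary traits unless compression matches them on both statistics.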